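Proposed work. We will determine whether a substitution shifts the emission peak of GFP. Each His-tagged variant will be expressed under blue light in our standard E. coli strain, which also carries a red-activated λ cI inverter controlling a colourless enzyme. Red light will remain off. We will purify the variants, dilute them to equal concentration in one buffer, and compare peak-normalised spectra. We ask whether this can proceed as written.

Review. A second output might be expected to contaminate the spectra, but this one is colourless. More interesting is that a neighbouring switch is held off by a repressor, which can depress unconnected genes while the switch appears inactive. With red off, cI will be high, and the blue circuit may well make less GFP, although reporter burden would predict no penalty. The mechanism is unknown.

For this to mislead, the answer must depend on how much protein the cells make, as it does when comparing fluorescence per OD. Here the measurement is a wavelength, taken from purified protein at matched concentration. A smaller harvest cannot move that peak, so an inverter-free comparison would add nothing. Proceed as written, subtracting a buffer blank and scanning both variants with the same instrument settings.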